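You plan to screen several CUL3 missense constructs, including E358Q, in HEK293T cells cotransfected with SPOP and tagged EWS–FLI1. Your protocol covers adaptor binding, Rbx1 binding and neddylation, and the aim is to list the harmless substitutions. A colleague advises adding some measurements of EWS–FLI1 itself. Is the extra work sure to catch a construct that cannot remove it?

Yes, for the conditions you test, provided that wild type clearly lowers the substrate. Without the additions you would list E358Q as harmless, because it assembles and is neddylated normally despite failing to reduce EWS–FLI1.

1. Titrate each construct beside wild type and empty vector, keeping expression matched and below saturation. Excess cullin could hide a partial defect.
2. Blot for EWS–FLI1 with no proteasome inhibitor present. Trust this readout most, because it registers faults in either capture or ubiquitin transfer, though it cannot tell them apart.
3. Measure SPOP-bound EWS–FLI1 from equal substrate inputs, so that surplus substrate cannot disguise poor binding. E358Q reduces this interaction, but a normal result alone clears nothing.
4. Where carrier lines exist, knock down CUL3 and SPOP individually, check the knockdowns, and run wild-type lines alongside. Accumulation only in the latter suggests pathway impairment. Use this as corroboration, since it has not been weighed against other tests.
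5. Strike from the harmless list any construct that repeatedly leaves more substrate than wild type does, and confirm its slower turnover with a half-life measurement.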